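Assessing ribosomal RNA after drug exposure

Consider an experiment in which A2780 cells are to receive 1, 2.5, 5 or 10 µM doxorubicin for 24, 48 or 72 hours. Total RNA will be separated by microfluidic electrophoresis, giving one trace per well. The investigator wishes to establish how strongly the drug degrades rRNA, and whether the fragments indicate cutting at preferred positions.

Each trace arises as dye-bound RNA passes a detector in order of size. Intact rRNA gives the tall 18S and 28S peaks, and broken molecules add signal elsewhere. In treated A2780 cells, at least some of the material between the two peaks comes from the cells' own 28S rRNA.

The shape of this added signal depends on whether the culture is infected. Clean cells respond to doxorubicin with diffuse fragments that accumulate with dose and time. Cells carrying Mycoplasma give a few discrete bands, for reasons that are unknown. The habit of trusting sharp peaks and rejecting smears therefore favours the contaminated experiment.

Begin by reserving material from each culture that supplies RNA. Test it by Mycoplasma PCR, with positive and negative controls. This is the decisive step, because even an orderly dose response does not rule out infection.

Extract untreated cells at every time point, and carry known-intact RNA through the same procedure. Smearing in that RNA or in the ladder shows a technical fault, which must be corrected before the work is repeated. When the controls are intact, smearing that rises with exposure points to treatment.

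Next, quantify the conditions that leave more than 5 ng/µL of RNA. Calculate A / (S + L), where A is the total abnormal peak area, including diffuse signal, and S and L are the 18S and 28S areas. Divide each value by that of its time-matched untreated control. Assess death separately, by cell counts and regrowth in drug-free medium, since the score is not a measure of killing.

Interpret the pattern last. If the PCR is negative, report diffuse degradation as the drug response and investigate any sharp, treatment-dependent bands as specific cleavage. If it is positive, repeat the series in never-infected cells, or in antibiotic-cured cells that retest negative, and use only the new traces to answer the question.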